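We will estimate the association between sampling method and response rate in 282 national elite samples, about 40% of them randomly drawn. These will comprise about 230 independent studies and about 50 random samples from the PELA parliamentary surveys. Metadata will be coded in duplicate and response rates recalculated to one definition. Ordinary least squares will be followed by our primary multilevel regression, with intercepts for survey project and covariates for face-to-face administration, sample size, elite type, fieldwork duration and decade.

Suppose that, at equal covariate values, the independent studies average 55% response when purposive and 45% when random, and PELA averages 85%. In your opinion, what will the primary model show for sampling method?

Let's start with the counts. We have about 113 random samples, of which 50 are PELA and about 63 are independent, against about 169 purposive samples. If we simply pool them, the random group averages roughly 63%, compared with 55% for purposive. Ordinary least squares could therefore show an advantage of about eight points for random sampling, although covariates that track PELA, such as face-to-face administration and elite type, may absorb some of it.

Does that reversal survive in our primary model? PELA sits 40 points above the other random samples, but its 50 samples share one project intercept. With so many observations, that intercept is well estimated and can absorb most of the excess. The method contrast then comes mainly from the independent studies, where random sampling is ten points lower.

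We should still ask whether shrinkage lets some of PELA's advantage leak into the method coefficient, since PELA is entirely random. If each independent study is its own project and half the residual variance lies between projects, PELA carries roughly the weight of two independent studies. Set against 63 others, that shifts the estimate by about one point. Even if only a fifth lies between projects, the shift is roughly three points. To erase the difference, PELA would need to count as about 21 studies, requiring almost no project variance. That is implausible given its own large offset and the diversity of these surveys.

So we expect the primary model to show random sampling associated with a response rate roughly eight to ten percentage points lower, alongside a large positive PELA intercept. A positive or near-zero least squares coefficient would reflect PELA's weight in the pooled data and would not undermine that association.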